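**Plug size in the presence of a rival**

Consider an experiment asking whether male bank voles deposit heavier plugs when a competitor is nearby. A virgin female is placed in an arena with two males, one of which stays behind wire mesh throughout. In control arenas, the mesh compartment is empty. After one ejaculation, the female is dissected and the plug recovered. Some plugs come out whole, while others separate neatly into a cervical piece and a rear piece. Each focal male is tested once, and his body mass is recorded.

Ownership of a divided plug becomes a problem when two males have ejaculated into the same female in succession. The cervical piece may then hold material from both, so the piece weights cannot be treated as individual contributions. In this arena, however, the competitor stays behind mesh and the female has no earlier mate. All the recovered material comes from the focal male, and it can be assigned to him directly.

Collect every piece, remove adhering tissue, and weigh promptly, handling all samples alike. Record the position and mass of each piece, then add the masses. For example, a cervical piece of 19 mg and a rear piece of 13 mg make one plug of 32 mg. Divided plugs enter the analysis alongside whole ones, with no need for isotope labelling or a further mating.

Compare total plug mass between the rival and control treatments using a linear model with male body mass as a covariate. Report the estimated difference and its confidence interval.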